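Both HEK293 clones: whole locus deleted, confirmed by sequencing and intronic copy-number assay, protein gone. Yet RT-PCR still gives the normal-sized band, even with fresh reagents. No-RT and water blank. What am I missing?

My best bet is a transcribed processed pseudogene or close paralog. A retrocopy lacks introns, so it escapes your copy-number assay, yet can give an identically sized, RT-dependent band without making protein.

Sanger sequence the band from both clones and parental cells, and compare it with related sequences found by BLAT or Primer-BLAST. If diagnostic bases identify another locus, put your primers' 3′ ends on gene-specific differences, or target a region the copy lacks. If the sequences are indistinguishable, amplify a longer stretch.

If it really is your gene, suspect a few residual parental cells or RNA carryover, since endpoint PCR can turn traces into a strong band. Run qPCR on freshly extracted RNA alongside parental RNA, and reclone if a low signal persists.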